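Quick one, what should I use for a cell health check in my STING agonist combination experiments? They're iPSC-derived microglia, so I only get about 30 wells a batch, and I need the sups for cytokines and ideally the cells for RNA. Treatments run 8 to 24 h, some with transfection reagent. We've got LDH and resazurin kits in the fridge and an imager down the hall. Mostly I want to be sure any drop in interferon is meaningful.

Use LDH on a little of each supernatant, plus phase contrast images just before harvest. That leaves you the cells for RNA and most of the medium for cytokines. I'd skip resazurin, since it adds an incubation and activation can change the signal by altering microglial metabolism.

Spin the supernatants, take 10 to 25 µl for LDH, make it up to the kit's volume and freeze the rest. Run LDH the same day, because freezing costs activity. Include medium blanks and give up one or two wells per batch to full lysis, which also lets you check that the dilution reads in range. Your key comparisons are agonist alone and agonist plus transfection reagent, as the reagent can be toxic itself.

LDH can miss early apoptosis, especially at 8 h, so look for shrinkage, blebbing and cell loss in the images. If they're ambiguous, try a live caspase-3/7 dye in the next batch. RNA yield and raw reference gene Cts give you another rough check for free.

A large interferon drop with unchanged LDH and cell numbers is unlikely to be due to death. Living cells can still stop making protein, though, so measure IFNB1 mRNA and a second cytokine such as TNF. Don't rely on CXCL10 for this, as it can escape a translational shutdown in monocytic cells and might in microglia too. If interferon protein falls while its transcript holds, check translation with a puromycin pulse before calling the effect specific.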